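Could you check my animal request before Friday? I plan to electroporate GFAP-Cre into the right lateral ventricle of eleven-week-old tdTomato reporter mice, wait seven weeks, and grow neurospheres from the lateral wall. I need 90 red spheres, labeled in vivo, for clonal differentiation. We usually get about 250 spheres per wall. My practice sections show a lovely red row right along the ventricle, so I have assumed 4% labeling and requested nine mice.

That red row right along the ventricle is probably mostly ependymal cells. Adult electroporation favors this layer even with a GFAP promoter, and essentially bypasses the lineage that makes spheres. Seven weeks will not fix that, so your nine mice would probably yield no red spheres.

Rewrite the request around tamoxifen-treated GFAP-CreERT2 tdTomato mice, noting that deeper astrocytes will also be labeled. Begin with about three. The evidence against electroporation rests on one protocol and few animals, so you could run three electroporated mice alongside them, with parallel brains sectioned to verify delivery.

Choose your size cutoff before looking at the plates. Electroporated cells make red clusters of 5-10 cells that resemble young spheres but then fade away. Record those separately, and passage candidate spheres to establish self-renewal.

From the full-sized spheres, measure the red fraction, p. If your usual yield holds, request 90 / (p × 250) mice at one wall each. If an arm gives no positives among N spheres, p is probably below about 3/N, and you should drop that arm.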